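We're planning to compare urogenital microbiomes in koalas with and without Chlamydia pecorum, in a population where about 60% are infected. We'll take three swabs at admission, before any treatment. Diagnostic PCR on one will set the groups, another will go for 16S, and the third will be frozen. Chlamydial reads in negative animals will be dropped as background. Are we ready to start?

Antibiotics would be most reviewers' first worry, but you sample before treatment.

I'd question giving one swab a veto over another when most subjects are infected. However few organisms an assay can detect, they must first be collected, and with so many cases around, even infrequent failures populate the negative group.

At 90–95% sensitivity and near-perfect specificity, about 7–13% of your negative koalas would be carriers. Dropping their reads would conceal them and could weaken your contrast.

Among women in high-prevalence cohorts, modest evidence suggests that such chlamydial reads are mostly missed infections, probably owing to sampling or low burden. Whether koalas follow suit needs checking, so amend that rule first. Keep the reads, extract each discordant animal's frozen swab separately, and run replicate C. pecorum qPCR. Include blanks and animals negative by both methods, which should stay largely negative if the confirmation is meaningful. Transfer confirmed animals to the infected group, and analyse the original grouping as well.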